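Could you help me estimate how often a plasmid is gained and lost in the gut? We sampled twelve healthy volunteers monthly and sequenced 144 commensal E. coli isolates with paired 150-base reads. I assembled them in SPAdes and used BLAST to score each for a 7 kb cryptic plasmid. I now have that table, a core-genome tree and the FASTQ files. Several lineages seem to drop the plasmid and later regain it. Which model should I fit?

A two-state Markov model on your tree is reasonable, but verify the zeros first. SPAdes can omit an entire plasmid from its contigs and graph even when the reads suffice to rebuild it. Each omission within a carrier lineage can masquerade as a loss followed by a gain, inflating both rates.

1. For every negative isolate, map trimmed reads to its assembly plus the plasmid, so shared sequences show up as ambiguous.
2. Compute breadth (covered plasmid bases / plasmid length) and relative depth (median plasmid depth / median chromosomal depth). Calibrate both on confirmed carriers and negative controls.
3. Change a zero to one when coverage is nearly complete at carrier-like depth. Seek supporting contigs with plasmidSPAdes, although its failure does not overturn the mapping.
4. Code faint signals as unknown pending PCR on the sequenced extract.
5. Keep a zero only where adequately deep reads lack plasmid-specific coverage.

Fit the model to the corrected table, and compare with the original to see how much the rates move. Remaining losses could still have happened during culture, extraction or library preparation.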